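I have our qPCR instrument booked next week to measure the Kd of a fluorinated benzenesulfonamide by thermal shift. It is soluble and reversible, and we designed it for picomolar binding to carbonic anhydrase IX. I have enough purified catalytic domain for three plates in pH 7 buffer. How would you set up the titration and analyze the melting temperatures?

Save a plate for a second pH. Some sulfonamides like yours raise this enzyme's melting temperature (Tm) only until they reach 1:1. The equilibrium model expects a continuing climb, so fitting every point makes binding look too weak.

Use 6 µM protein and 0–200 µM compound in 1.5-fold steps, including a well at exactly 6 µM. That takes you past the 20 equivalents needed to judge the shape. Match the solvent everywhere, titrate a weaker reversible binder alongside, and heat at 1 °C/min.

Look at the curves before fitting. If yours follows the model, use all of it. If precipitation flattens it well beyond 1:1, fit the soluble range. If both compounds level off, sort out the assay first.

If yours alone levels off at 1:1, make the standard ligand-depletion model pass through the ligand-free Tm and the 6 µM point, and leave the higher points unfitted. Hold that Kd as provisional, because the height of the plateau may not reflect affinity.

Now do the step that decides whether you can use it. Repeat at pH 5, where binding is weaker, adjusting the pH if necessary until the whole curve fits. Measure a fresh ligand-free Tm in that buffer. Express both Kd values at the same temperature and convert each:

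Intrinsic Kd = observed Kd × fL × fP

The deprotonated sulfonamide fraction is fL = 1/[1 + 10^(pKa − pH)], using your compound's pKa. The protonated zinc-bound water fraction is fP = 1/[1 + 10^(pH − pKa)], using that water's pKa.

This comparison tests the estimate without telling you why the curve flattened. If the values disagree or the plateau survives, measure affinity by an independent assay. If they agree within about twofold, accept and report your pH 7 Kd.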